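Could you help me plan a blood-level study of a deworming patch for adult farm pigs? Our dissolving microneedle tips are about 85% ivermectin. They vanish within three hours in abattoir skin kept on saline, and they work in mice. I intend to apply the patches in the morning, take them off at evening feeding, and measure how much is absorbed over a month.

Rapid dissolution like that probably reflects saline-soaked tissue. In living pigs, tips made mostly of poorly soluble drug may need days, so evening removal could leave almost no depot.

Set the wear time on your own live pigs first, since evidence from minipigs is sparse and may not transfer. Compare 24, 48 and 96 hours using the final dressing. Inspect removed tips, assay leftover drug, and follow plasma across removal. Use the shortest tolerated period after which tips are gone, leftovers have stopped falling and exposure persists.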